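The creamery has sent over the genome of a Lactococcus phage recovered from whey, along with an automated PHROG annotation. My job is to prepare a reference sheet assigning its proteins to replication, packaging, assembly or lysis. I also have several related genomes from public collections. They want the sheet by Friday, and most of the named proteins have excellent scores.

A match score tells me how well a protein fits a family, but the family's name is a separate claim that may be wrong. Sorting by name alone could put a protein in the wrong stage of infection. I need five steps.

First, I will confirm membership by building HHblits profiles against UniRef30 and comparing them with PHROG, requiring a probability of at least 80% and an E-value of at most 1e-4.

Second, I will look for normally single roles that appear twice. Given two small terminase subunits, I would favor the one beside the large subunit and investigate the other.

Third, I will compare every profile with pdb70, considering hits above 80% probability with E-values below 1e-3. It is tempting to search only the unknown proteins, but a wrongly named one would then never be examined. I must inspect coverage too, since one small shared domain cannot establish a whole protein's function.

Fourth, I will read the neighboring genes and ask which candidate function fits their pathway.

Fifth, where structure and context agree on an alternative, I will override the label, however strong its score, and record the old name, release and evidence. Conflicting or uninformative evidence means "uncertain". Labels that fit will stay, and odd position alone will not disqualify one, because phage genomes are mosaic.

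Afterward, I will check that the arrangement recurs in the related genomes and that another gene fills any essential role I removed. Their sharing a label proves nothing if they all took it from one database.

The precedent to remember is phrog_800, a "terminase small subunit" in the September 2021 release whose structural matches and Kuttervirus neighbors indicate a deoxynucleoside kinase. That correction is computational and says nothing about how common such errors are, so my sheet will mark any reassignment as putative.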